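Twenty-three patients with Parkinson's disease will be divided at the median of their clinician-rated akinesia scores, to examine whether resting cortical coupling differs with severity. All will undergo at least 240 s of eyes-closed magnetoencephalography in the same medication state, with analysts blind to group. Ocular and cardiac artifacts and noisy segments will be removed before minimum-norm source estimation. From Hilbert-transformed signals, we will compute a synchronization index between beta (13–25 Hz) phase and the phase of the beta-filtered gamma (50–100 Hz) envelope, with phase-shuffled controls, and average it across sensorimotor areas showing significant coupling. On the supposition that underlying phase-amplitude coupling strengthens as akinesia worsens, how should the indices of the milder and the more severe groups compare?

Your index measures how consistently the gamma envelope's fluctuations keep step with beta phase. It approaches zero when their phase difference wanders and one when it stays fixed, so tighter coupling raises it whatever the preferred phase.

The main alternative to consider is power, since stronger oscillations give cleaner phase estimates and could raise the index without any change in coupling. However, the index discards amplitude, so power acts only indirectly, through signal-to-noise ratio. To create or reverse a group difference, that ratio would have to vary substantially and systematically with akinesia. Resting sensorimotor beta is usually well resolved by magnetoencephalography, and medication state is matched. Gamma is weaker, but its noise should mostly shrink the indices in both groups. Including beta and gamma power as covariates is a reasonable check, though I wouldn't expect it to overturn the result.

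Averaging only significant areas could compress the difference if they were chosen separately for each patient, so use one common set, selected without reference to severity.

On your supposition, the more akinetic group should have the higher mean sensorimotor synchronization index, and the milder group the lower. Expect small absolute values and overlap between groups of 11 and 12, along with a positive correlation between the index and continuous akinesia scores.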